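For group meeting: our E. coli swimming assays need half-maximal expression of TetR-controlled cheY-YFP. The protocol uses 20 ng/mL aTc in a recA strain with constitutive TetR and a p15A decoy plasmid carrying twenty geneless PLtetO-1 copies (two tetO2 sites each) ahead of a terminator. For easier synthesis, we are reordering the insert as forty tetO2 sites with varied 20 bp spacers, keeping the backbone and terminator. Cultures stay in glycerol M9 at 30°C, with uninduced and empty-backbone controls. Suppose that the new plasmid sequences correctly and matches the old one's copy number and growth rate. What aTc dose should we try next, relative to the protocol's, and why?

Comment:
Both inserts carry forty operators, so our first instinct is to keep 20 ng/mL. With copy number and growth matched, we have the same number of sites per cell and the same dilution of TetR. The correct sequence and recA background make lost repeats unlikely, and unchanged medium and temperature should preserve aTc uptake and YFP maturation. What remains is whether each site holds as much TetR as before.

Spacing could matter if TetR relied on cooperation between neighbouring dimers, but it binds each operator largely independently, and 20 bp spacers leave ample room. Varied flanks might nudge individual affinities, though with tetO2 itself intact we have little reason to expect a consistent shift across forty sites.

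We are also removing twenty promoters, however. In PLtetO-1, the operators are interleaved with the elements that RNA polymerase recognises, so polymerase and TetR compete for the same DNA. Having no gene does not stop initiation, and the terminator only stops transcripts from leaving the array. Under tight repression this would hardly matter, because TetR keeps polymerase out. But we work at half induction, where the decoy promoters should be firing too, with polymerase covering operators as it initiates and running through others downstream. The bare sites escape that interference, so they should hold more TetR at our operating point. That leaves less to repress cheY-YFP, and less aTc is needed for the same expression. Our uninduced and empty-backbone controls could both look normal while the old dose overshoots, raising CheY and making the cells tumble more.

We are fairly confident of the direction, but much less so of the size, which could be small if TetR greatly outnumbers the few hundred decoy sites. We will therefore try a lower dose, starting at about 10 ng/mL. Before any swimming assays, we will read YFP from that culture alongside 5, 15, 20 and a saturating dose to locate the new midpoint.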